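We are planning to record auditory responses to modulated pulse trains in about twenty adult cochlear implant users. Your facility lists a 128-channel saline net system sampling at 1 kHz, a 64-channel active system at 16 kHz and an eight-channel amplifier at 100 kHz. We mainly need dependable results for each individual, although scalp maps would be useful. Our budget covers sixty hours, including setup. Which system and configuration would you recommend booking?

Book the eight-channel, 100 kHz amplifier. Your main obstacle is implant artifact, which contains energy at the modulation frequency and can pass for a neural response. Fast sampling lets you cut out each pulse and interpolate across it, which matters more for individual results than channel count.

Place electrodes at Cz, FCz, Fz, both mastoids, P9 or P10 opposite the implant, the inion and below one eye, with a forehead ground. Keep clear of the coil, aim for under 5 kΩ, and analyze the frontocentral sites against the opposite mastoid or inion. Use DC coupling if available, the widest bandwidth, and gain low enough to avoid clipping, since filtering and saturation both prolong the artifact.

For steady-state responses, I'd start with direct stimulation of one electrode at 500 pulses per second, modulated near 40 Hz at a comfortable level, for five minutes per condition. That leaves 2 ms between pulses, and you may need to blank most of it. At 900 pulses per second and above, the artifact can outlast the gap, so pilot those rates first. Test each person's response with Hotelling's T-squared, and include a few modulation frequencies between 35 and 45 Hz. The phase slope should imply a delay of about 30 to 50 ms for a neural response and near zero for artifact.

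Twenty sessions of two and a half hours use fifty hours, leaving five for piloting and five for repeats. Analyze two pilots fully before booking the rest, checking trigger alignment and amplifier recovery between pulses. If artifact survives, lower the pulse rate.

The 64-channel system is the better choice if maps become essential or you only need slow cortical responses to the onset of full-depth modulation, where filtering and spatial cleanup work better. In implant users, those responses often disappear at shallower depths even when modulation is still encoded, so if you vary depth, stay with the fast amplifier and test the 40 Hz response in the modulated part of each trial. You could also spend unused repeat hours mapping two good responders with the 64-channel system. I'd skip the saline net, because 1 kHz can't resolve the pulses and its impedances rise as it dries.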